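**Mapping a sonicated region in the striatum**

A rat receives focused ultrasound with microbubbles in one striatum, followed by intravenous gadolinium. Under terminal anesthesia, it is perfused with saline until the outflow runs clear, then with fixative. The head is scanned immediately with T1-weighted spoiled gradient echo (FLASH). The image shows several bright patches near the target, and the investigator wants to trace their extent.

Discarding these patches as vessels would understate the opening. That suspicion belongs to living animals, where circulating gadolinium brightens vessels on FLASH. There, T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE, TR 700 ms, TE about 6.4 ms) helps by suppressing flowing blood, although experience is mixed and warrants a local pilot.

This rat's blood was washed out before imaging, leaving nothing flowing to suppress. Keep the FLASH image, register it to an atlas, and trace the patches that are brighter than the opposite striatum, confirming each in three planes.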